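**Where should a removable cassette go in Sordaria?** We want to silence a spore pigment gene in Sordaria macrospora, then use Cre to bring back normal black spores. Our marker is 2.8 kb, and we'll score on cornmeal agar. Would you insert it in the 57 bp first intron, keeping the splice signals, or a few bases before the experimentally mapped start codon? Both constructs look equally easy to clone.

**Accepted answer.** Think about the allele you'll have at the end, because this kind of reversal leaves a piece behind. A compact stretch that must be recognised and processed can be upset by a modest addition, even when all its known landmarks survive.

For you, that means 34 bp of loxP, plus cloning remnants, in only 57 bp of intron. The inverted repeats could form a hairpin near the splice signals, although nobody should treat that mechanism as established. If expression suffers, genuine excisants may make light or slowly darkening spores, and you could discard them as failures.

In Fusarium, the full cassette can switch a pigment gene off from either position, yet the intronic scar can markedly impair recovery while the upstream scar does very little. Results from other labs are mixed, and your gene may be more sensitive upstream, so this is a preference to test.

Try the second option, about 7 bp before the start codon, without deleting anything or creating an ATG. Confirm pigment loss, excise, and verify the product by PCR. Then compare spores of equal age from several excisants, the disrupted parent and wild type, checking both when they darken and how black they become.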